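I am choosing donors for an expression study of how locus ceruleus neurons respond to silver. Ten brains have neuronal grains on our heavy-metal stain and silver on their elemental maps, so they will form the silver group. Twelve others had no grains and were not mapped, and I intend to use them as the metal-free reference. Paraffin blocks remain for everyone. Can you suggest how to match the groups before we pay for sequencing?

Both groups need checking before you match them. Autometallographic staining misses chemical forms that laser ablation detects, so perhaps half or more of your reference donors carry metal, chiefly silver, which would blur the comparison. That estimate is tentative, so map all twelve. Keep only double negatives as references, labelled "metal undetected".

In the other ten, mapped silver may coexist with mercury or bismuth grains. Using approved cyanide precautions, treat adjacent sections with potassium cyanide and stain them. Disappearing grains support silver, while donors with persistent grains should be analysed separately.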